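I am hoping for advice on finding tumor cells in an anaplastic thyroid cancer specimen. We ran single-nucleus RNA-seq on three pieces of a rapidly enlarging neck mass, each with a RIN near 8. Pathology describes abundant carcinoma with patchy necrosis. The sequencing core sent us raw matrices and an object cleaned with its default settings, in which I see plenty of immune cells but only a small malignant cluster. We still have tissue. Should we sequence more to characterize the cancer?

First look among the nuclei the core discarded. Defaults often exclude anything above 5% mitochondrial counts, yet carcinoma dying in the patient can far exceed that with well-preserved RNA. More sequencing would meet the same filter.

Rebuild from the raw matrices with ambient correction, doublet removal and initial floors of about 500 UMIs and 300 genes. Then allow values of 100 × mitochondrial UMIs / total UMIs up to about 50%, noting how much each piece would lose at 5%, 10% and 20%.

Cluster after SCTransform with mitochondrial percentage regressed out. If a mitochondria-rich group remains, subdivide it and assess lineage, proliferation and inferred copy number. Your missing cancer cells may be there, mixed with immune and stromal cells.

Use the remaining tissue for cleaved caspase-3 staining or spatial transcriptomics. Positive staining or a sharply outlined mitochondria-rich zone supports death that preceded nuclear isolation. Keep the corroborated populations and remove unidentifiable, low-complexity ones. Support for the exact ceiling is slim, so check your main findings with the recovered nuclei left out as well.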